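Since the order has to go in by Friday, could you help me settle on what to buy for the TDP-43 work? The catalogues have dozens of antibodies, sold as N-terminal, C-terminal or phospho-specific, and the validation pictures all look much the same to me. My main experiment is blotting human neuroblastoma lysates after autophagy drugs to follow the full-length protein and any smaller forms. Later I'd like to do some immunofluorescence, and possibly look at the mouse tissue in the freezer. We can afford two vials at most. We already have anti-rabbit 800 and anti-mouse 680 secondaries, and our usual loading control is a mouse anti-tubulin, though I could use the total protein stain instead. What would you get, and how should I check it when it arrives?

I'd buy the mouse monoclonal Abcam ab57105 for your main blots, because it can detect both full-length protein and the scarce endogenous 35 kDa fragment in neuroblastoma lysates. Proteintech 10782-2-AP is widely used, including for immunofluorescence, but can miss that fragment at basal levels despite an overlapping immunogen, which could hide a drug effect. This varies between labs, so check it in your cells.

For the second vial, I'd get a C-terminal rabbit polyclonal, such as Proteintech 12892-1-AP, because the commonly studied 35 and 25 kDa fragments lack the N-terminus. It also suits immunofluorescence, recognises human and mouse, and avoids the endogenous IgG background in mouse tissue. Choose phospho-Ser409/410 instead only if pathological aggregates become your focus.

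Run ab57105 with your anti-mouse 680 and the rabbit at 800. Normalise to total protein, since drugs can shift housekeeping proteins and your tubulin would share the mouse channel.

On arrival, try both at 1:1,000 overnight at 4°C on 20 µg of lysate. Include untreated cells, a 72 hour TDP-43 knockdown, and cells given 1 µM staurosporine for 4 to 6 hours to generate caspase fragments. The 43 kDa band and genuine smaller forms should fade with knockdown. Check that the 35 kDa band is measurable in untreated cells too, which may need an overexposed view. For immunofluorescence, start around 1:300 and expect mainly nuclear staining.

Keep your RIPA pellets and blot them after dissolving in urea or SDS, because autophagy drugs can move TDP-43 into the insoluble fraction.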